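A worm geneticist naturally assumes that a true-breeding line contains the mutations responsible for its founder's phenotype. But where the founder needed single copies of two mutations, one can disappear, probably because it is harmful in two copies and becomes dispensable during inbreeding.

A microbiologist similarly trusts a stable plasmid to label root bacteria. Some wild isolates shed it without antibiotic, and are then undercounted. Each researcher is relying on a starting description after generations of growth have made it obsolete.

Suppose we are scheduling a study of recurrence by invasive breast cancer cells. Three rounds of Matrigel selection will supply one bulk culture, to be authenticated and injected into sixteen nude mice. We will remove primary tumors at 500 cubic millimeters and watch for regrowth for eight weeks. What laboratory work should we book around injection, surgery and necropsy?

This design has two periods of unobserved multiplication, and either could shift the population toward its most successful members. Our inoculum stands where the founder worm or labeled culture stood, and each lesion is a later generation. Here the unwanted type may be present from the start, so even an early frozen stock needs measuring. Otherwise we could blame invasive cells for recurrences formed by their neighbors.

Neither authentication nor months of steady invasion excludes parental-like cells, which can give rise to almost every lesion. Book time to follow them:

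1. Before injection, identify two heritable markers, such as DNA content and a distinguishing amplification.
2. On injection day, measure the selected fraction in the batch used.
3. At surgery and necropsy, collect every lesion unfixed, freezing part for DNA and preparing DAPI-stained nuclei from the rest.
4. Exclude mouse nuclei, compare each lesion's selected fraction with the inoculum's, and confirm ancestry with the second marker.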